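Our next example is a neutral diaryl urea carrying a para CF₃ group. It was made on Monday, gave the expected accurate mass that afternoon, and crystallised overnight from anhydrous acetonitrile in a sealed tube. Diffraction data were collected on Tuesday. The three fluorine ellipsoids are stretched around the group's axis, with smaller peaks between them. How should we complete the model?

We should treat this as rotational disorder. You would question the group's identity if a basic salt had stood for weeks in wet solvent, where aryl CF₃ can hydrolyse to carboxylic acid. These crystals grew from fresh material in one night under dry conditions, so that concern does not apply.

Place a second set of fluorines on the intervening peaks. Refine the two occupancies with their sum fixed at one, restrain corresponding C–F and F···F distances to be similar, and apply gentle displacement restraints. Then confirm that the residual map is flat and the ellipsoids are reasonable.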